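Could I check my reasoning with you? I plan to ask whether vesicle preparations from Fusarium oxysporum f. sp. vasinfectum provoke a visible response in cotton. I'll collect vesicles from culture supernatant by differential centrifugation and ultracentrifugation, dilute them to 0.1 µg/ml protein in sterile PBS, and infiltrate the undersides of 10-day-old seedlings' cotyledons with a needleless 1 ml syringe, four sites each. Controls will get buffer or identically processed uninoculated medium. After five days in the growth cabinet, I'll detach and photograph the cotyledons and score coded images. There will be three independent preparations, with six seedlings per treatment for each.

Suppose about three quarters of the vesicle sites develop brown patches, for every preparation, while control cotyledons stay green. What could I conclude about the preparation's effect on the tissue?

My first thought is that infiltration can itself hurt a cotyledon, since the syringe can bruise it and PBS floods the air spaces with salt. But the controls get the same pressure, volume and salt in tissue of the same age. To explain the result, handling would have to brown about three quarters of the vesicle sites and none of the control sites, three times over. The green controls tell me that this injury is too slight to produce the patches alone.

Next I wonder what else differs between treatments. Anything sedimenting from the medium or picked up from the tubes should also be in the processed uninoculated control, so the difference has to come from fungal growth. Could it be stray conidia? They pellet far more readily than vesicles, so the clearing spins should remove nearly all of them, and dilution reduces them further. A few survivors seem unlikely to give such consistent patches in five days, and plating an aliquot would easily check for them.

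I also consider fungal proteins, pigments or other metabolites that travel with the pellet. Freely dissolved material should be heavily depleted by pelleting and dilution to 0.1 µg/ml, but aggregated or membrane-associated material could remain and be active. The medium control would not cancel that. It would matter for a claim that the vesicles themselves are responsible, but you are asking about the preparation, which includes whatever sediments with them.

I would therefore conclude that the preparation reproducibly causes visible local browning of cotton cotyledons at this dose within five days, consistent with a phytotoxic effect, and that infiltration, PBS and medium components do not account for it. Which component is active, and whether the browning reflects direct damage or the plant's own defence response, are follow-up questions that leave this conclusion intact.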